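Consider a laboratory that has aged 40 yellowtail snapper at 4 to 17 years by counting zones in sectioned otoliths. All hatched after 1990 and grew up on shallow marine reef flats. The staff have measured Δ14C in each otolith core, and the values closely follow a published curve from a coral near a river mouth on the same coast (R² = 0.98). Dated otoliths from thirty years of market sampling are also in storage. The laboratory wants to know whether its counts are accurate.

The agreement supports the counts only if local fish record the same Δ14C as the coral. A high R² cannot establish that, and although freshwater can lower Δ14C, a coral near a river may still read above the fish. Measure the difference as follows.

1. Choose 25 to 30 stored otoliths covering several sites and three decades. Use age-0 otoliths whole, and mill adult edges about 0.2 mm deep along the ridges beside the sulcus.
2. Regress their Δ14C on the midpoint dates of formation, with 95% prediction intervals.
3. Compare slope and level with the coral over shared years.

For cores that match the coral, estimated age − true age ≈ −(coral Δ14C − known-age Δ14C)/|slope|. With a decline of 2.3‰ annually, a coral 5‰ too high conceals counts about two years too low.

Finally, calculate the cores' sum of squared residuals from the otolith line, and repeat with all ages shifted one, two and three years each way. A minimum at zero supports the counts, although a near tie can leave a one-year bias unresolved.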